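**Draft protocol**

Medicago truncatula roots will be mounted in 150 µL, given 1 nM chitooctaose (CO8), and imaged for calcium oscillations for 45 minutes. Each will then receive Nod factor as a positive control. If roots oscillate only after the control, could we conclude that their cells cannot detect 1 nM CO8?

**Comments**

A faulty reporter is the obvious fear, but the positive control would exclude it.

What remains is an unguarded reagent standing with something that can alter it. Such reactions run on unseen, depleting the original. Minutes can matter: undiluted sole semen loses motility that quickly, probably through contact with urine.

Here root chitinases can halve the CO8 in 10 minutes, and the smallest fragments elicit no oscillations. Silence could mean that the dose disappeared, so you might wrongly declare the cells insensitive. Suppress the loss during exposure before concluding anything.

1. Incubate roots in 1 mM acetazolamide, a chitinase inhibitor, for 30 minutes.
2. Add CO8 with the inhibitor still at 1 mM, which hastens and sensitises the calcium response.
3. Include higher doses and solvent-matched roots.
4. If silence persists, report no detectable response at 1 nM applied, since protection is incomplete.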